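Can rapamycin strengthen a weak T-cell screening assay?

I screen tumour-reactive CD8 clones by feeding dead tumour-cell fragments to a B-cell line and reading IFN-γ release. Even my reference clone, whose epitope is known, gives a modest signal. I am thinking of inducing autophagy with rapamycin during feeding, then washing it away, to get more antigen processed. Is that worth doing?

You could lose signal. Washed, rapamycin-treated B cells can elicit less IFN-γ even with ready-made peptide, while viability, uptake and MHC-I appear intact. Support is thin for tumour fragments, so try your reference clone first.

Test fragments and minimal peptide at similar, subsaturating responses, each with drug and vehicle, on several days. Adopt rapamycin only if the fragment response reliably rises. To claim better processing, show that the log drug-to-vehicle ratio for fragments exceeds that for peptide in a paired test, and that labelled-fragment uptake doesn't explain the gap.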